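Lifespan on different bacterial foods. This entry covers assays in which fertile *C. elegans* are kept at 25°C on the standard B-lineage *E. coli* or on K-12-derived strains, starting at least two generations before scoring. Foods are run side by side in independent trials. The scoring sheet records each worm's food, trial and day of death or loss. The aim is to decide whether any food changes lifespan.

At 25°C, these foods mostly change deaths before about day 10 of adulthood. Survival curves then converge or cross, so logrank can miss a mean lifespan difference of around 15%.

1. Prespecify the generalized Wilcoxon test, because it emphasizes early deaths.
2. Compare each food with the control using R's `survival::survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`. Correct for multiple comparisons to limit false positives.
3. Report logrank (`rho = 0`) too, so readers see both.
4. Give the Kaplan-Meier mean difference with its confidence interval, because a logrank p-value cannot bound the effect.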